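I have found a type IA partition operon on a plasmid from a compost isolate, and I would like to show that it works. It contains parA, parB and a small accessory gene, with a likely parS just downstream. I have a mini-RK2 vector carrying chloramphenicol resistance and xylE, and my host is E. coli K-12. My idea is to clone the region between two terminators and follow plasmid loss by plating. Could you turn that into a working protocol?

Change the construct before you start passaging. ParB loads at parS and can spread into the backbone, silencing genes needed for replication or selection. A working cassette may then be lost as fast as the empty vector. Terminators do not stop this, and spacers are unreliable because ParB can travel several kilobases. Use DNA-bound LacI to confine it.

1. Check that your host rapidly loses the empty vector. Some mini-RK2 vectors are almost completely stable. If yours is, weaken the trfA promoter and repress it with RK2 KorA and KorB, leaving out IncC.
2. Assemble a lac operator, a cloning site, the whole operon with its promoter and accessory gene, parS, another cloning site and a second operator. Use symmetric, high-affinity operators.
3. Keep the origin, trfA, the resistance gene and xylE outside the operators.
4. Put lacIq on the backbone. This is the step that matters most, because operators without extra repressor can leave you with the same false negative. It can make the difference between most cells losing the plasmid and most keeping it.
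5. Prepare four plasmids: the empty and cassette-bearing vectors, each with and without lacIq.
6. Start three independent cultures of each under selection, then passage them without antibiotic. Leave out IPTG and other lac inducers, which release LacI.
7. Plate nonselectively at 0, 20 and 40 generations. Divide XylE-positive colonies by total colonies, and verify the scoring by replica plating onto chloramphenicol.
8. Measure copy number by qPCR to look for interference with replication.

Judge each cassette construct against its matched empty vector. If it stabilizes only with lacIq, spreading was probably masking its activity. The evidence for the roadblock is narrow, and blocked spreading is inferred rather than directly measured, so keep all four plasmids in the experiment whenever you change cassette or host.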